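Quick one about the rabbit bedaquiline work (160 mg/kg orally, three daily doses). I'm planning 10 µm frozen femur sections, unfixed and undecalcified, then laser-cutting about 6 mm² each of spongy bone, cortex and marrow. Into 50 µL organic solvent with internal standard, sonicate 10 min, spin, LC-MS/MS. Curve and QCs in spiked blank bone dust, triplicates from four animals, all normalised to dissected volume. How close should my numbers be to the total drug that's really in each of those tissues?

Let's size the sample first. An area of 6 mm² at 10 µm is 0.06 µL of tissue, so 50 µL gives us roughly an 800-fold excess of solvent. That strongly favours extraction of a lipophilic drug like bedaquiline, and the extract is dilute enough that the internal standard should handle modest matrix differences between marrow and bone dust.

Could ten minutes leave drug trapped in cortex? Spiked dust would not reveal that, because its drug sits on the surface. But our drug is at most 5 to 10 µm from a cut face, and canaliculi shorten the path further. Even with diffusion a thousand times slower than in free solution, roughly 5 × 10⁻⁹ cm²/s, crossing that distance takes around one to three minutes. Bedaquiline also lacks the strong calcium-binding groups that anchor tetracyclines and bisphosphonates to mineral. It associates mainly with lipids and proteins, which organic solvent disrupts. A large shortfall would need a substantial locked-away pool, and we have little reason to expect one after three days of dosing. Re-extracting a few cortical pellets would confirm this cheaply.

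Then we have the volume. A 1 µm error in thickness is a 10% error in concentration, which is probably our main limit. Laser damage along a cut some micrometres wide costs only a few percent if the pieces are reasonably large. We should also remember that a spongy-bone outline includes marrow between the trabeculae unless we cut around it, so the number describes whatever we actually collected.

So we should land close to the true total concentration in each dissected tissue, roughly within 15 to 25%, provided the QCs pass and the samples fall within the curve. Severalfold differences between marrow and cortex can be read as real. The values are bound plus free bedaquiline per tissue volume, and the plan is sound as it stands.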